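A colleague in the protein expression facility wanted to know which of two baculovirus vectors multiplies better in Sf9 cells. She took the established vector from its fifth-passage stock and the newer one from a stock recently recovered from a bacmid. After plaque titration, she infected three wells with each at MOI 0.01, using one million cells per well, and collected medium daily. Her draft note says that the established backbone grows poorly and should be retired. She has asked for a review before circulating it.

The draft cannot yet separate a poor backbone from a poor stock. Baculovirus readily accumulates defective interfering particles during passage. They form no plaques of their own but compete with complete virus in shared cells, and an MOI of 0.01 does not guarantee that their effect is negligible.

The essential revision is to repeat the comparison at MOIs of 0.001, 0.01 and 0.1, naming 0.001 as the deciding condition before any titers are read. Use one cell batch and at least three wells for each vector and dose. If capacity is tight, retain the two extremes.

Multiply a fresh cell count by each MOI. One million cells will need 1,000, 10,000 or 100,000 plaque-forming units. Make sure that infection takes in all the lowest-dose wells, and roughly triple that inoculum for both vectors if it fails.

Fit the log titers with a model that includes a vector-by-dose interaction and recognizes that each well is sampled repeatedly. Also plot each vector's three doses together. Adding virus should advance the peak, and a peak that shrinks is a warning.

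If the established vector matches the new one at 0.001 and gives low, flat curves only above it, the fifth-passage stock is the likely culprit. If it trails at all doses before leveling off, the draft gains support. If it trails only at 0.001, it may truly spread more slowly.

To follow up suspected interference, measure genomes per plaque-forming unit in both stocks or test for deleted genomes. Then rerun the extreme doses with a fresh or plaque-purified stock of the established vector. Recovery would argue for replacing the stock and keeping the backbone.

Support for 0.001 is limited and comes from a different virus, so the series itself must confirm that it suits this system. Any high-MOI, single-cycle test would need direct checks of the stocks instead.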